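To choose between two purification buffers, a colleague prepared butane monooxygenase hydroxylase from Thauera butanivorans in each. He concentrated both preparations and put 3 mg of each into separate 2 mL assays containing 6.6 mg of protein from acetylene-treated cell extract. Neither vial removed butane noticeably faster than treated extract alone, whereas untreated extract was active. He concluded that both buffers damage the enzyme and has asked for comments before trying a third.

Repeat the comparison with about 0.66 mg of hydroxylase per vial, and titrate around that amount before changing buffers. The dose comes from multiplying the extract protein mass by 0.1. He used about 0.45 mg per mg, and in this family of enzymes even 0.25 can hide activity.

A generous dose seems safe, but the hydroxylase must obtain its reductase and coupling protein from the extract. A surplus probably spreads those partners so thinly that few molecules have everything they need. Two healthy preparations could therefore both give flat traces.

He should proceed in this order.

1. Dispense one extract pool at 3.3 mg of protein per mL.
2. Inactivate its hydroxylase with his established acetylene treatment in the presence of NADH, then replace the headspace thoroughly. Carry a portion through without acetylene.
3. Add 0.17, 0.33, 0.66 or 1.32 mg of each preparation to the inactivated extract.
4. Run buffer, inactivated extract and mock-treated extract as controls. Also put 1.32 mg of each preparation into mock-treated extract to see whether it slows a working system.
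5. Supply equal butane, bring the vials to 30 °C and add NADH. Measure the headspace at 3-minute intervals for 15 minutes.
6. Subtract the inactivated extract's rate and divide by hydroxylase mass. Compare the buffers only at doses where net rate is proportional to mass, remembering that these apparent activities also reflect partner supply.
7. If activity is still absent, reduce the dose again or add equimolar coupling protein, retaining the extract for its reductase. This enzyme has no separate ferredoxin. Only then look for a missing γ subunit or fewer than two irons per αβγ unit.

The suggested ratio has a narrow basis in isoprene monooxygenase, and the mechanism remains a hypothesis. His own curves should decide the final dose.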